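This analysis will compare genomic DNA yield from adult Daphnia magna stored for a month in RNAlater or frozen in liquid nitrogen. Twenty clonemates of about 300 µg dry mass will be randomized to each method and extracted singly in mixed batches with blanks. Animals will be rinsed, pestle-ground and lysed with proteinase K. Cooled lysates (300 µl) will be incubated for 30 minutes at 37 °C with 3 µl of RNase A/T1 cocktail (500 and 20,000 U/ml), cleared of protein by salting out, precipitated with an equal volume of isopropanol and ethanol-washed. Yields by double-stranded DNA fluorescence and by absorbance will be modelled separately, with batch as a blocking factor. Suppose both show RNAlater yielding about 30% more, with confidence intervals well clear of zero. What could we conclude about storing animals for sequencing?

The two assays respond to different things. Absorbance at 260 nm counts DNA, RNA and free nucleotides alike, whereas the fluorescent dye is strongly selective for double-stranded DNA. Daphnia contain several times more RNA than DNA, so we should consider whether better RNA preservation in RNAlater could pass for a higher DNA yield.

For that to happen, much of the RNA would have to survive digestion, precipitate with the DNA and register in both assays. An animal of this size holds roughly 10 µg of RNA, and each lysate receives 1.5 units of RNase A and 60 units of T1, which should digest most of it in 30 minutes. Some fragments may still precipitate and raise the absorbance, but they give very little signal with the dye. Producing a 30% rise in fluorescence would take an excess of RNA several times the mass of the DNA, and that would raise absorbance by far more than 30%. A similar gain in both assays therefore makes RNA carryover an implausible explanation.

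The design supports attributing the difference to storage. Randomized clonemates balance genotype and, on average, body size, while mixed batches and blocking separate the storage effect from variation between extractions. The blanks will show any reagent background.

We would conclude that, after a month of storage and with this extraction protocol, RNAlater gives about 30% more recoverable DNA per adult than freezing in liquid nitrogen. We will report the fluorescence estimate and its confidence interval as the main result, with absorbance as support. The comparison measures the amount recovered, so it does not rank the methods for fragment length. Where the aim is to get enough DNA from single animals for sequencing libraries, RNAlater would be the better choice, and it also removes the need for liquid nitrogen at collection.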